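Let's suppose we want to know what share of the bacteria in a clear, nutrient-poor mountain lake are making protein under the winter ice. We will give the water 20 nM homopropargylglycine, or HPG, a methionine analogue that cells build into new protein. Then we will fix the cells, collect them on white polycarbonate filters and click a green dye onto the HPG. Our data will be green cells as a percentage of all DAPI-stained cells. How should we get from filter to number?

Your most important choice is the click mixture. Slow cells carry little label, and every one you miss gets recorded as inactive. In Southern Ocean water, a standard azide kit finds only about half as many active cells as a picolyl azide kit with copper protectant. Our lake poses a similar problem of faint cells, so we will use the picolyl kit. Copper chelation by the picolyl group is the likely explanation, but other ingredients may contribute, so take the whole formulation. Doubling the copper or the ordinary azide brings no clear gain.

Here is the procedure. First, alongside your live samples, prepare controls killed before the HPG goes in, and treat them identically from then on.

Second, cut wedges from the filters and leave them unembedded. In aged seawater, agarose applied before clicking doubles the background, and skipping it costs us nothing.

Third, put the wedges in 300 µl of kit mixture containing 10 µM Alexa Fluor 488 picolyl azide and a 2:1 mix of CuSO4 and protectant, at 2 mM copper. Leave them for 30 minutes in darkness at room temperature, then wash them.

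Fourth, dry each wedge cell-side down on a slide coated with 3% gelatine, and peel the filter away. Moving cells to glass cuts background about threefold in aged seawater. Use gelatine because freeze transfer can lose half the cells or more.

Fifth, stain with DAPI and check recovery by comparing counts before and after transfer. Look at the peeled filter too, since fragments can inflate your counts.

Finally, image live and killed samples at one fixed exposure, for instance two seconds, covering at least 800 DAPI-stained cells per replicate. Set a threshold that leaves under 2% of killed cells positive, and report the percentage of live-sample cells above it as the lake's active fraction.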